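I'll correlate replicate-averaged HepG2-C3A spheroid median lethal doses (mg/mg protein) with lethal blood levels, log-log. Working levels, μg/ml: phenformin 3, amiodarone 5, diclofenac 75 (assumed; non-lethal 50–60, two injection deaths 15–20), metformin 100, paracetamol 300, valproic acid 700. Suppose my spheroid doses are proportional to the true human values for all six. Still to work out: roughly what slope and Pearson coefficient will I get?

Proportionality becomes a line of slope one on logarithmic axes, with the constant and the change of units absorbed into the intercept. If all six working levels are correct, both slope and Pearson coefficient equal one. Any departure must come from differences between working and true values.

Handling could matter in a real experiment. Amiodarone adsorbs to plastic, serum albumin binds diclofenac and valproate, and medium glucose affects sensitivity to biguanides. Such effects could shift individual doses severalfold, but the supposition is that the resulting doses are proportional to the human values, so they add no further error to this calculation.

The remaining concern is diclofenac. The working logarithms are 0.48, 0.70, 1.88, 2.00, 2.48 and 2.85, with a mean of 1.73 and a sum of squared deviations of 4.53. Diclofenac lies only 0.15 from the mean, so it has almost no leverage on the slope. With spheroid dose on the vertical axis, a tenfold error in its level changes the slope by only about 0.03.

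The two injection deaths may reflect hypersensitivity, given survival at 50–60 μg/ml, but they provide a useful pessimistic case. A true lethal level of 17.5 displaces the point by 0.63 log units, giving a slope of about 0.98 and a coefficient of about 0.96. A true level of 150 gives about 1.01 and 0.99. Even a tenfold error in either direction leaves the coefficient at roughly 0.91–0.92, because the other drugs span more than two orders of magnitude.

The expected result is therefore a slope close to 1.0 and a Pearson coefficient of roughly 0.96–1.00, probably about 0.99, provided the other five working levels are accurate. The diclofenac assumption does not materially change that conclusion.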